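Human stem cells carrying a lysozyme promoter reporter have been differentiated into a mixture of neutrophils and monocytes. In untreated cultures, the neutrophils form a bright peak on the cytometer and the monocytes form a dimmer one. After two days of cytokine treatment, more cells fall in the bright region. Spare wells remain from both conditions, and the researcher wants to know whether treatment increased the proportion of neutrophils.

**Question 1. Most people would first compare the percentages above the untreated brightness cutoff. Why is that insufficient?**

The cutoff has been shown to identify cells only in untreated cultures. The reporter measures promoter activity, which can change with activation and maturity, so the extra bright cells could be monocytes. LysM-EGFP mice illustrate the danger: neutrophils are severalfold brighter than monocytes at rest, yet their splenic histograms largely overlap in established Listeria infection. That evidence is narrow, and these cultures need their own test.

**Question 2. How should she test whether brightness still identifies the cells?**

She should stain both conditions at the same dose and time point as the original experiment and acquire them at identical settings. Without looking at the reporter, she should define the populations using suitable human markers, such as CD66b for neutrophils and high CD14 without CD66b for monocytes.

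For each independent culture, she divides the neutrophil median fluorescence by the monocyte median. She then bins both histograms identically, scales each to sum to one and adds the smaller value in every bin. This gives the overlap. For equally common populations, half the overlap is the lowest error any brightness rule can achieve.

**Question 3. If the ratio approaches one and overlap is substantial, what can she conclude?**

She first confirms that untreated cells separate and that surface markers still resolve both treated populations. If so, the merging probably reflects biology. Next, she compares each population with its own untreated baseline. Brighter monocytes would inflate the apparent neutrophil count, whereas dimmer neutrophils would reduce it.

Moving the cutoff cannot separate coincident peaks. She should calculate the neutrophil proportion from surface markers and describe cells measured only by the reporter as myelomonocytic. Assigning a behavior to either subset would require another label or a depletion verified as selective.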